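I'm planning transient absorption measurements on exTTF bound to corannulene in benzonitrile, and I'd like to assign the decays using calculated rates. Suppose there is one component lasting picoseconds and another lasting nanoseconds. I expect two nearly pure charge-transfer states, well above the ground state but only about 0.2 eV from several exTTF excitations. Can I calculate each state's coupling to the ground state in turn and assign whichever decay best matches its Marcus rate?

Find out how much those rates depend on the coupling scheme before matching anything. In a donor–buckybowl complex with interleaved states, two-state fragment charge difference (FCD) can put certain recombination couplings some 30 to 100 times above multistate FCD. That means three to four orders of magnitude in lifetime, enough to swap your assignments. Neither the distant ground state nor clean charge-transfer character protects you. Not every group finds the same behavior, so determine the discrepancy for your own complex.

From a single calculation, obtain your pairwise values and the donor-minus-acceptor charge matrix spanning the ground state and every low-lying excitation. Diagonalize that matrix and label eigenvectors near 0 as neutral and those near ±2 as charge-transfer. Rotate the Hamiltonian into this basis, diagonalize within each block, and take the couplings between blocks. Then repeat with a few higher states.

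Keep any pairwise rate that holds up. For the others, treat the multistate rate as a working hypothesis, quote the range, and assign the decay only when the radical ion bands support it.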